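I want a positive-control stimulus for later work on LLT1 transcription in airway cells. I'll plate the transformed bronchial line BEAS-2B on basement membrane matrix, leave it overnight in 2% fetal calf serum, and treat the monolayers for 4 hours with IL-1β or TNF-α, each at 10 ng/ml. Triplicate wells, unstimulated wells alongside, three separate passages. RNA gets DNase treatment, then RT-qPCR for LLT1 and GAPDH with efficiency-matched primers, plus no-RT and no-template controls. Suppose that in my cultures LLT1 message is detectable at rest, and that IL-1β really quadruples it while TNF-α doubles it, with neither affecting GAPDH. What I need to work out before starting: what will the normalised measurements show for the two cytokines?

Your readout is LLT1 message relative to GAPDH, compared with the same ratio in unstimulated wells. Since GAPDH does not move and the primer efficiencies match, differences in RNA input cancel and a real change in LLT1 passes straight into the result. Detectable resting message also gives you a proper denominator.

One thing that could shrink the fold changes is genomic DNA, which would add a constant signal to both treated and resting samples. If it equalled the resting LLT1 signal, a fourfold rise would read as 2.5-fold. After DNase treatment it should be far below that, and your no-RT wells will show it directly. A gap of five cycles or more from the resting samples means a contribution of only about 3 percent or less.

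You might also wonder whether a transformed line signals differently from normal bronchial cells. It can, and that would matter if you were claiming that primary epithelium responds by the same amount. Here you need a stimulus that works in your own cultures, and the induction you have supposed is real in exactly those cells, so transformation does not change the prediction. You would only need to recheck the control if you later moved to primary cells. The matrix and low serum are shared by all wells and are already part of the conditions under which that induction occurs.

You should see about fourfold LLT1 induction with IL-1β and about twofold with TNF-α, relative to unstimulated wells set to one. With near-perfect amplification, those correspond to ΔΔCt values of about −2 and −1, with GAPDH steady and the negative controls blank or very late. Both should be measurable across your three passages, but IL-1β at 10 ng/ml for 4 hours is the better positive control because its two-cycle shift stands further clear of ordinary qPCR scatter.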